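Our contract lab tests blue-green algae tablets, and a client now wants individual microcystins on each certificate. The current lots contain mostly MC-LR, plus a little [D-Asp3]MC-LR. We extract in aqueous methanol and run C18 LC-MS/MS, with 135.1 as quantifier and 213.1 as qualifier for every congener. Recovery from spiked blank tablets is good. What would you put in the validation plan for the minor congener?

Put selectivity in contaminated tablets first. Material containing MC-LR may also hold dmAdda variants, which lack a methyl on the Adda backbone. They share your analyte's precursor and both fragments, and can share its retention time, so a certificate could read high with every check passed. Spiked blanks contain none of them.

Make 981.5 → 539.3 the quantifier and 981.5 → 375.2 the qualifier, since only [D-Asp3]MC-LR among these isomers produces both. Show that it separates from [Dha7]MC-LR, which also yields 539.3 and runs roughly with MC-LR. Add channels for 553.3, 361.2 and 585.3, each 14 Da from an analyte fragment. Their appearance together at the analyte's retention time points to dmAdda variants.

Next, calculate each real lot three ways against the authentic standard, using 539.3, 375.2 and 135.1. Expect the first two to match, and treat a higher third value as a sign of extra isomers. How much tablets typically contain is poorly known, so this check is your evidence. Finally, redetermine the quantitation limit, because the new ions are weaker.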